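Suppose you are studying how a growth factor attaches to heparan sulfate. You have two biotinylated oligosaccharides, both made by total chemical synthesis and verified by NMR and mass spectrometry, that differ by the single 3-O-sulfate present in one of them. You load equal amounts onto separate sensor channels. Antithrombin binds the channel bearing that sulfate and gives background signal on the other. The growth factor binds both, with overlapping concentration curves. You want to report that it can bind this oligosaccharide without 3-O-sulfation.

Go ahead and fit the curves as you normally would. Subtract the reference channel and the buffer injections, check that the responses have reached equilibrium, and estimate an apparent dissociation constant for each surface. Report both values with their uncertainty from replicate runs, and state that the growth factor does not need a 3-O-sulfate to bind this oligosaccharide.

Some of you may distrust that blank antithrombin channel. Your doubt would be justified if the material had come from cells lacking one sulfotransferase. Cells produce a mixture of structures, and antithrombin reports on only a few of them. Plenty of 3-O-sulfate can persist after its signal vanishes, so an unaffected ligand might simply be using the sites left behind.

Here, though, a chemist built each molecule, and its structure was confirmed directly. You knew that the sulfate was missing before you ever injected antithrombin. There is no cellular mixture in which other motifs could hide, and so you have no reason to digest the material and search for them. The straightforward reading is correct.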